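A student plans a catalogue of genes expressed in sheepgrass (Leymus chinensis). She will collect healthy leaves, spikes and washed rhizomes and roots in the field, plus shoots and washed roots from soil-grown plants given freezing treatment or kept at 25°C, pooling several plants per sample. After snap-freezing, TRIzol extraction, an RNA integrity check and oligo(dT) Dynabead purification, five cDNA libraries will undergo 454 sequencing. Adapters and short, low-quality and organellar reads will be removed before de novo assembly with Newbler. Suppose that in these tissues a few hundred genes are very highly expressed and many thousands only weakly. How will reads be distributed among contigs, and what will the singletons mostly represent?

Without normalization, the libraries sample transcripts roughly in proportion to their abundance. For a rough calculation, take one million usable reads of about 400 bases. If 300 highly expressed genes supply 40% of the mRNA, each receives around 1,300 reads on average, covering a 1.5 kb transcript several hundred times. A transcript present at one to three parts per million receives only one to three reads, which may not overlap. Coverage therefore saturates for abundant genes while sequencing depth runs out for rare ones.

Microbial RNA is a possible competitor, since washing leaves endophytes and some root-associated organisms behind. However, plant RNA greatly outweighs microbial RNA in healthy tissue, and oligo(dT) selects against bacterial transcripts, which lack long, stable poly(A) tails. Fungal and other eukaryotic messages do pass, and being rare, they will fall disproportionately among singletons. Even so, if there were roughly 100,000 singletons, a microbial majority would require more than 5% of all reads to be both microbial and unassembled. A rough allowance of 0.1–1% across these largely shoot-derived and washed tissues supplies only 1,000–10,000 reads. Colonized roots could run higher, but are unlikely to reverse the overall picture.

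Technical leftovers also contribute, because homopolymer errors and chimeras can prevent reads from assembling. After trimming and quality filtering, however, an error rate of roughly 1% is well within what Newbler tolerates in an overlap, so most reads from well-covered genes will still assemble.

The distribution should be strongly skewed, with a small number of contigs holding hundreds to thousands of reads each and a large share of the total, while most contigs contain only a few to a few tens of reads. Singletons will mostly be fragments of real, weakly expressed sheepgrass transcripts. They are worth retaining, with an ordinary taxonomic check during annotation, although contigs plus singletons will overcount the genes detected because one transcript can yield several separate fragments.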